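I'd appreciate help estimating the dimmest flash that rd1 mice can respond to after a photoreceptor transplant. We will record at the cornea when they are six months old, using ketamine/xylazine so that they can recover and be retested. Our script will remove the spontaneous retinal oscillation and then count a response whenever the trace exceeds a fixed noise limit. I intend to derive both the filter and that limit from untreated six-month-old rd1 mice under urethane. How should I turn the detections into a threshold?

Your noise reference and your test animals will be under different anaesthetics. In adult rd1 corneal recordings, the rhythm is near 7-8 Hz and about 1 Hz wide under urethane, against roughly 10-15 Hz and 5 Hz wide under ketamine/xylazine. At six months, expect around 14 Hz with the latter. It would pass your filter and could be scored as a response, making sensitivity look better than it is.

Record your reference mice under the test protocol, without benzodiazepines. Average five-second dark spectra and fit log power as a background plus Gaussian peaks. Try a tunable filter centred on the median peak and spanning the animals' spread. Set each animal's noise limit from its own filtered no-flash trials. Threshold is then the dimmest flash that reliably yields more detections than those blanks.

*"Can I count on that filter working in the transplanted eyes?"*

No, it hasn't been proven for them. Check that it removes their dark oscillation and preserves a known waveform added to the trace. Adjust it until it passes both tests, then lock the settings before scoring flashes.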